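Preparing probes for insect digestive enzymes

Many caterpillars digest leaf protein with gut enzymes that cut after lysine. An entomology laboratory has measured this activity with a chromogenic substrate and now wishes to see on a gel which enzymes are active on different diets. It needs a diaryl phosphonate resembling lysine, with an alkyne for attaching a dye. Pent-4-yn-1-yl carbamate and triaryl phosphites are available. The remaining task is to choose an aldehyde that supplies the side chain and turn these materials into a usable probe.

Choose 5-azidopentanal as the aldehyde, and create the amine last. This raises the yield of the Birum-Oleksyszyn condensation to roughly 60–70%. Conventional protection serves poorly here. The mono-Boc aldehyde cyclises, and the di-Boc aldehyde yields no more than about 5%, perhaps because the catalyst removes one Boc. Phthalimide requires hydrazine, which can attack the phosphonate esters.

1. Heat 5-bromopentan-1-ol and sodium azide in water for 18 hours at 80 °C. Extract with ether, and wash out all inorganic azide before the material meets acid, copper or dichloromethane. Small organic azides are potentially explosive. Handle small quantities behind a shield and never distil them.

2. Treat the alcohol with Dess-Martin periodinane in dichloromethane for 4 hours, starting at 0 °C and warming to room temperature.

3. Stir the aldehyde, carbamate and phosphite for 16 hours at room temperature. Triphenyl phosphite calls for catalytic copper(II) triflate in dichloromethane. Add no reductant, since it could promote azide-alkyne cycloaddition. The 4-acetamidophenyl phosphite calls for boron trifluoride etherate in acetonitrile. Conditions for the 4-chlorophenyl ester are not established and need screening.

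4. Reduce the isolated product with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature. Supply water to hydrolyse the iminophosphorane, then filter off the resin.

5. Verify that the infrared azide band has gone. Use NMR and mass spectrometry to show that the alkyne and both aryl esters remain.

6. Set the preparative scale from a pilot run, because the quoted yield has limited support and covers only the condensation. Starting moles equal the moles required divided by the product of all fractional yields.

7. Before profiling gut extracts, examine representative proteases by progress curves and jump dilution, and include inhibitor-pretreated controls. Some related phosphonates label proteins on denaturing gels despite inhibiting reversibly, so a band alone does not establish irreversible binding.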